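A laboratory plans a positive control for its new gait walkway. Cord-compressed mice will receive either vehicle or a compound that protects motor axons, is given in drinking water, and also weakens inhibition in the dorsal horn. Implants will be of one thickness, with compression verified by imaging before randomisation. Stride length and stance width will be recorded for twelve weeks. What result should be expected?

Unequal compression is the first worry, but imaging and randomisation deal with it.

The harder problem is that the treatment changes two properties, and the score may respond to both. A group with more of the incidental property is then misjudged on the intended one. In perception experiments, a rule for sorting masked images scores better when the least visible images share an answer, probably because seeing nothing gives that answer away.

Here the incidental property is pain, which weaker dorsal horn inhibition is likely to increase. Protected axons should lengthen the stride while soreness may shorten it, and the balance cannot be predicted. Treated mice could look no better than controls, or worse, and a sound walkway could be declared faulty.

Preserved motor capacity can coexist with short, wide steps in compressed mice, probably because they guard, so the control needs independent confirmation. Test von Frey withdrawal and tail flick at baseline and every two weeks, since thermal changes can come first. At the endpoint, film swimming, which spares the paws, using only continuous swims clear of the wall. Defer rotarod until then, as exercise might modify the disease: train for 30 minutes daily over five days, then average three trials accelerating from 3.5 to 35 rpm. Rank capacity on these two tests relative to shams.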